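A hasty reader of a two-day result would discard a morpholino, a molecule that makes cells skip an RNA segment, as useless in retinal organoids. Its effect peaks within days in flat cultures, yet keeps growing for weeks in organoids, possibly because it enters slowly and persists.

Leaves given genes for the bioplastic PHB invite the same mistake. Fluorescent reporters peak three to five days after gene delivery, when polymer can still be undetectable, probably because it accumulates gradually. Each assay is read by a clock belonging to a faster process.

**Exercise.**

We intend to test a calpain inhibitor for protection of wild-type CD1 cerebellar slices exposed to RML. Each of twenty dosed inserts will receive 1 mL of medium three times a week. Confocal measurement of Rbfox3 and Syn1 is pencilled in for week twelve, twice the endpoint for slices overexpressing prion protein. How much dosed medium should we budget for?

**Solution.** The arithmetic gives 720 mL, but it relies on a duration scaled from a rapid model. Overexpressing slices match the flat cultures and reporters, while wild-type degeneration matches the late skipping and polymer. At week twelve, untreated slices will show no measurable damage, so even an excellent inhibitor would seem worthless.

Wild-type slices keep approximately the schedule of the living mouse. Their prion load reaches its ceiling at about day 77, but neuronal and synaptic loss appears only from day 140. They can survive to day 168, so compare groups on days 140 and 168, judging protection only if untreated infected slices have lost signal against mocks. Budget for 24 weeks, which is 72 mL per insert, or 1.44 litres before overage.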